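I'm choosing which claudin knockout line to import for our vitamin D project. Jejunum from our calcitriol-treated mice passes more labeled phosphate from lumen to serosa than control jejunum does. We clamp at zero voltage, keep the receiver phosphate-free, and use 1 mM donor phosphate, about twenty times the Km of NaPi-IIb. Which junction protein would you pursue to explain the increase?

Hold the order until you know that the junctions changed. Even a scarce carrier running at capacity can supply much of the flux at 1 mM, and treatment could raise that capacity.

In matched, clamped tissue from both groups, swap the baths so that phosphate and tracer start serosally. Divide this reverse flux by concentration to estimate passive permeability, and subtract it from forward flux to estimate active absorption.

If calcitriol raises both directions equally, pursue claudins after excluding edge damage and secretion. If only absorption rises, investigate transporters.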